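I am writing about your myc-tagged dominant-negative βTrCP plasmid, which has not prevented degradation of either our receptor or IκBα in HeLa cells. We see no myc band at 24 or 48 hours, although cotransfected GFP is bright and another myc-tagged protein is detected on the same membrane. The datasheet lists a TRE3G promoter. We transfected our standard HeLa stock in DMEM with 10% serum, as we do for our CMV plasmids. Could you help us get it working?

The TRE3G promoter is almost certainly switched off in your cells. Unlike CMV, it needs both a Tet-On transactivator and doxycycline, and standard HeLa cells in ordinary medium have neither. Your GFP and myc controls show that transfection and detection are working.

Cotransfect a plasmid that constitutively expresses Tet-On 3G, unless the map shows that the backbone already carries it. For one well of a six-well plate, start with 2 µg of the βTrCP plasmid and 0.5 µg of transactivator plasmid. After four to six hours, change to medium containing 0, 100 or 1,000 ng/ml doxycycline, and blot for myc 24 hours later. Replenish doxycycline every 48 hours in longer experiments. Your usual serum is fine for this test, although tetracycline-free serum may help if you see uninduced expression.

Once you have a band, treat induced and uninduced cells with 10 to 20 ng/ml TNF for 15 to 20 minutes. The dominant negative should preserve IκBα, particularly its phosphorylated form. Untransfected cells will still degrade it, so expect partial protection on a blot, and gate on GFP-positive cells if you measure your receptor by flow. Include empty vector with transactivator and doxycycline as a negative control. A one-hour pretreatment with 1 µM MLN4924 makes a useful positive control for IκBα protection. If IκBα is protected but your receptor is not, knock out βTrCP1 and βTrCP2 together before excluding the ligase, because the dominant negative can rescue one βTrCP-dependent target yet miss another.

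If myc remains undetectable, test a TRE3G reporter under the same conditions. A silent reporter points to the transactivator or doxycycline, so make a fresh stock and check that you have Tet-On rather than Tet-Off or the TetR repressor used in T-REx cells. A working reporter means that the βTrCP prep should be sequenced.

For short transient experiments, you could also move the insert into your usual CMV vector. For stable lines, keep it inducible, because prolonged βTrCP inhibition impairs growth.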